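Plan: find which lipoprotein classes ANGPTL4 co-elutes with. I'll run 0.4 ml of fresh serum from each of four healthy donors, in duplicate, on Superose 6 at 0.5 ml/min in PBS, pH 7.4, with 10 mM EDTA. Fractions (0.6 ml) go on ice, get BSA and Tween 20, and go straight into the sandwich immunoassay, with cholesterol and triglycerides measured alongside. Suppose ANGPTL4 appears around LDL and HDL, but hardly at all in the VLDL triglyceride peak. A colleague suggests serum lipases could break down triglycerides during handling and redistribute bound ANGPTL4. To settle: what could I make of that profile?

Let's start with what the lipase idea requires. We would need enough hydrolysis to strip most of the ANGPTL4 from VLDL during handling. Lipoprotein lipase and hepatic lipase mostly sit on vessel surfaces, so serum from donors who haven't received heparin contains little activity. Our serum is fresh, the run takes roughly an hour, and the fractions go on ice. We shouldn't credit the EDTA, since these enzymes don't need metal ions, but there is too little enzyme for wholesale redistribution to be likely. A substantial VLDL triglyceride peak would also argue against extensive digestion.

Could VLDL be hiding ANGPTL4 from the antibodies? It would have to mask nearly all of it, which seems unlikely in diluted fractions containing Tween 20 and BSA.

The more relevant limit is that Superose 6 sorts by size. ANGPTL4 forms oligomers and protein complexes that could elute in the lipoprotein range, particularly near HDL, without being attached to a particle. Dilution on the column can also release weakly bound protein. That matters for a claim about binding, but leaves our co-elution question intact.

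So we can take the profile as it stands: immunoreactive ANGPTL4 in these sera co-elutes mainly with LDL and HDL, and little travels with VLDL. Lipolysis is an unlikely explanation, and the plan needs no change. If we later want to claim physical association, we can immunodeplete apoB or apoA-I particles and see whether the corresponding ANGPTL4 peak disappears with them.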